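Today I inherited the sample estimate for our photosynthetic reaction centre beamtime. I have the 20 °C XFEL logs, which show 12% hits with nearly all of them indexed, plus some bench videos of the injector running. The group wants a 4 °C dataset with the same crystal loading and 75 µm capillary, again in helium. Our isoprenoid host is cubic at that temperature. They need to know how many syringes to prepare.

I should schedule a short cold pilot and budget from its indexed frames per shot, keeping the warm estimate as my reserve. Simply copying the logs assumes an unchanged stream. Colder lipid may be stiff enough to run wider and clump when pulsed, where warm lipid breaks away. That extra depth could give me around twice the hits. I'd lose a larger share to multiple crystals yet finish with more usable patterns.

Support for this is slim, and my bench videos miss pulse-driven clumping. I'll average dozens of widths at both temperatures with the X-rays firing.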